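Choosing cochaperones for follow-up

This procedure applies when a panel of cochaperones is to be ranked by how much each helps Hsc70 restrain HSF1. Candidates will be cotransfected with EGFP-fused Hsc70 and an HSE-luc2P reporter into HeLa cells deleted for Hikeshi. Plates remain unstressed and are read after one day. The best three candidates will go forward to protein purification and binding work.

Each reading arises from HSF1 driving transcription in the nucleus and the resulting luciferase remaining active. Without the import carrier Hikeshi, plain EGFP-Hsc70 elevates that reading, leaving no repression for a candidate to assist.

1. Build the screen on Hsc70 bearing a nuclear localization signal. It needs nuclear entry to suppress the reporter, and this version does so strongly.
2. Titrate it beside untargeted and export-tagged controls at equal total DNA. Choose a partly suppressing dose, so that further reduction is visible.
3. Run each candidate with and without nuclear Hsc70 to identify effects that depend on the added chaperone.
4. Retest hits on constitutive luc2P, since firefly luciferase is an HSP70 client. Give 25 μg/ml cycloheximide for two hours at 37°C and divide treated by untreated light. If added chaperone protects the enzyme, this fraction should grow.
5. Measure HSPA1A and DNAJB1 by qPCR. If untargeted Hsc70 truly stimulates HSF1, these should rise in its control wells.
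6. Advance the three candidates that most deepen the fall in both light and transcripts with nuclear Hsc70.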